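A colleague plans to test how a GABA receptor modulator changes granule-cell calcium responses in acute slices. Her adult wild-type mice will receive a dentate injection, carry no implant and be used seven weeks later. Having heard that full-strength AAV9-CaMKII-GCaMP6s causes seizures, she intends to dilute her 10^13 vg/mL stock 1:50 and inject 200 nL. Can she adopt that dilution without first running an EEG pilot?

Yes. In adult mice without optical implants, 200 nL of this vector at nominally 2 × 10^11 vg/mL nearly eliminates seizures over twelve weeks. Her animals, dose and schedule all fall within those conditions.

She is right to avoid the undiluted stock. It causes dozens of generalized seizures or more per mouse and kills some animals. The seizures cluster 6–8 weeks after injection, so she would be cutting slices at their height, even if the mice had looked well at an earlier check. GCaMP6s also raises granule-cell excitability, the leading explanation for the seizures and an unwelcome influence on a study of inhibition.

She should mix one part stock with 49 parts sterile vehicle, keep the injection at 200 nL and look at brightness in her first slices, as with any new preparation. GCaMP6f is an equally good way to avoid seizures if she does not need the slow sensor. Weekly EEG would become appropriate if she later added a fiber or lens. For this slice experiment, she should dilute and proceed.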